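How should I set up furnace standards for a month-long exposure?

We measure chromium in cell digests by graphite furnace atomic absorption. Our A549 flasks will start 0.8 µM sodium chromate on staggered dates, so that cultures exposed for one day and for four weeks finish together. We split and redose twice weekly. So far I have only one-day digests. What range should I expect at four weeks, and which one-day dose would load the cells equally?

Best answer: Allow for a lower reading at four weeks. Passaged A549 cells can level off at about a third of their 24 h chromium concentration, even with redosing and slowed growth. Extrapolating upward assumes constant uptake per cell, and could put your estimate severalfold too high on any instrument.

Run the long exposure for two weeks first, checking weekly for a plateau. Keep harvest density, medium volume and time since dosing fixed. Divide chromium amount by total cell volume (cell count × mean volume), and subtract untreated background. Centre your standards on the digest equivalent of about 70 µM intracellular chromium, covering roughly 15–320 µM.

Then calculate matching dose = 0.8 µM × chronic burden / one-day burden. That may be near 0.3 µM. Try 0.1, 0.2, 0.3, 0.5 and 0.8 µM at the chronic harvest density, which may narrow the gap, and interpolate.

The evidence for these ratios is thin, so confirm the match in sister flasks at the end. Also sample a day after feeding and just before refeeding to catch swings.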